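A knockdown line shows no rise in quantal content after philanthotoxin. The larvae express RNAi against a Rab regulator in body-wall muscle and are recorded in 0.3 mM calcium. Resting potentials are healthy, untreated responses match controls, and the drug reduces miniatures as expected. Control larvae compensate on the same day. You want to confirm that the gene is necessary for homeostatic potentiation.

Check the bath calcium first. More recordings or a second hairpin in the same saline cannot distinguish a general requirement from a response that is induced but cannot be expressed at 0.3 mM. Neither muscle specificity nor a healthy baseline settles this.

Run both genotypes, with and without drug, at 1.5 mM under two-electrode voltage clamp, at your existing magnesium concentration. Compute quantal content as mean evoked amplitude over mean miniature amplitude. Use each genotype's untreated value at 1.5 mM as its reference, since the knockdown's baseline may now be lower than the control's.

If only controls compensate, report a requirement at both concentrations without assigning a stage.

If the knockdown also compensates, expose fresh preparations to drug at 0.3 mM and record straight after changing to 1.5 mM. A full response supports normal induction, so report that the knockdown makes expression calcium-sensitive.

If you cannot retest, write that potentiation was absent at 0.3 mM and that induction and the physiological requirement remain untested.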